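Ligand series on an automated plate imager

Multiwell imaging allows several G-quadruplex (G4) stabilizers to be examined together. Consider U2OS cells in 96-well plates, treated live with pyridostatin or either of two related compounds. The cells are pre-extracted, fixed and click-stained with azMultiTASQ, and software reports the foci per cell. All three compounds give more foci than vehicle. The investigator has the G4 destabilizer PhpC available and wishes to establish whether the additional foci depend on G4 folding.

The plate needs wells containing PhpC alone, because these supply the baseline for every combination. With this staining, the destabilizer can itself increase foci, by roughly half in the nucleus and four- to fivefold in the cytoplasm. The cause is unknown. A combination well may thus hold as many foci as a ligand well even though the ligand has added very few, and comparing the two directly would miss the suppression.

1. On every plate, assign wells to vehicle (V) and PhpC alone (P). For each compound, add wells for ligand alone (L) and PhpC followed by ligand (PL).
2. Find the lowest subtoxic ligand dose that reliably increases foci, beginning at 2 µM for pyridostatin. PhpC binds weakly, and excess ligand may overwhelm it.
3. Give 20 µM PhpC or vehicle for one hour, then add ligand or vehicle for another four.
4. Pre-extract, fix, apply 20 µM azMultiTASQ for one hour, and click on the dye.
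5. Count nucleus and cytoplasm separately, omitting nucleoli and holding thresholds constant throughout the experiment. Draw outlines by hand if untreated cytoplasm is too dim for the software.
6. From the mean counts, calculate R = (PL/P)/(L/V) for each compound and compartment. Obtain one value per independent experiment, and test log R against zero. Suppression requires L/V clearly above one and R below one.
7. Report P/V. Because a larger denominator lowers a ratio automatically, verify that PL − P is less than L − V and that crowding has not capped the count.
8. Confirm with the same layout stained for the damage marker γH2AX, which PhpC alone is not expected to change. This may require about 10 µM pyridostatin.

Support for this approach is limited, and PhpC can lower the signal with other probes and protocols. Let the PhpC-only wells establish what happens in the system at hand.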